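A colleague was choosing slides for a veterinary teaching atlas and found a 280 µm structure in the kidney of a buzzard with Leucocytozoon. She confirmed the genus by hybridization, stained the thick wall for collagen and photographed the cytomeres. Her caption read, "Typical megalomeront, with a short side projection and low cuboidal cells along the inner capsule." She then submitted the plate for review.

The cells along the inner wall deserve attention, especially beside that projection. They could be the lining of a branching blood vessel, which can resemble epithelium. Ordinary meronts massed inside a vessel can imitate a megalomeront, and both would give her collagen and probe results.

Before publishing the caption, she should cut neighboring 2 µm sections for H&E, hybridization and alpha-smooth muscle actin. After confirming that normal vessels label, she should examine the wall for positive muscle or pericytes, follow the projection toward nearby capillaries, and seek erythrocytes enclosed by intact wall. Actin alone is insufficient because capsule myofibroblasts also express it.

If labeling and vascular anatomy coincide, the caption should read "intravascular meront cluster." If deeper levels reveal a single enlarged cell with a giant host nucleus, "megalomeront" stands. Otherwise the stage is undetermined, and the atlas needs another example.

Evidence for such clusters is sparse and comes from owls, so she should confirm the features at several levels in this buzzard.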